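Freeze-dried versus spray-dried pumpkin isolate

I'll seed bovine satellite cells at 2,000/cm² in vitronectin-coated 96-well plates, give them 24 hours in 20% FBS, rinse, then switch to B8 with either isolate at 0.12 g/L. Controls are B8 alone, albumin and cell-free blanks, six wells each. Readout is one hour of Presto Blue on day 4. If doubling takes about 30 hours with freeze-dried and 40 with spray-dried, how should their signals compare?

I'll begin with cell numbers. A well is about 0.32 cm², so it receives roughly 640 cells. Both groups share the first 24 hours in serum, so attachment and early growth drop out of the ratio. If day 4 is counted from seeding, they spend 72 hours in the isolates. That gives 2.4 doublings with freeze-dried and 1.8 with spray-dried, or about 5.3-fold and 3.5-fold expansion. If it means four days after the switch, I get about 9.2-fold and 5.3-fold.

Could crowding hold back the faster group? Even allowing a full doubling in serum, it would reach roughly 21,000 cells/cm² on the shorter schedule, or 37,000 on the longer one. These are small cells, and I'd expect confluence at very roughly 50,000/cm² or more. The shorter schedule has ample room, and the longer one would only begin to get crowded on generous assumptions. Erasing the difference would require growth to stop at much lower densities, so I don't expect that.

I also wonder whether the dye will track cell number. A few thousand cells per well should give measurable Presto Blue fluorescence in an hour without exhausting the resazurin. Background would pull the raw ratio towards one, but the cell-free blanks deal with that. Reduction per cell could differ somewhat, though it would need to be about 50% higher with spray-dried isolate to cancel the gap. I see no reason to expect that from two preparations of the same protein in the same medium.

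So I'd expect the blank-subtracted freeze-dried signal to be about 1.5 times the spray-dried signal, putting spray-dried at about two-thirds of freeze-dried. If the reading comes four full days after the switch, I'd expect about 1.7 times.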